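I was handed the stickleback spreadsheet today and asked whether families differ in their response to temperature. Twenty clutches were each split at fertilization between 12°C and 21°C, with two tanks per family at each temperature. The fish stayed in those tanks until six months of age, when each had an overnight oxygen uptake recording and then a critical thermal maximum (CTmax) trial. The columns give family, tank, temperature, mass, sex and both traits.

My first question with cold and warm data is where the cold fish had been before. If they had been acclimated and heat tested in the warm, they could still have elevated CTmax and depressed metabolism a month later. I would then need to compare treatment orders at each temperature, since balancing the orders would leave some bias.

Here the clutches were split at fertilization and nobody moved. There was no warm holding period for the cold fish, and each animal's only CTmax trial came after its respirometry. Nothing could carry over, and there is no order to model. I will do the usual family analysis.

1. I will check the counts per tank and plot both traits against mass to catch entry errors. Oxygen uptake goes on a natural log scale.

2. For each trait I will fit `trait ~ temperature + log(mass) + sex + (1 + temperature | family) + (1 | tank)`, with a unique label for every tank. Each fish contributes one value, so it needs no term of its own.

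3. I will examine residuals at both temperatures and fit separate variances if their spreads differ.

4. The temperature coefficient gives the average response. With cold as the reference, it is warm minus cold for CTmax. For metabolism, dividing it by ln(2) gives log2(warm/cold).

5. To answer the family question, I will compare this model with one lacking the family slope, using a parametric bootstrap because a variance cannot fall below zero. The duplicate tanks let me separate family responses from tank differences.

6. I will report the mean responses and the standard deviations of the family slopes, with confidence intervals, and draw one line per family.

The write-up will describe these as family responses to rearing temperature. The design supports that as it stands, and I need no further measurements.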